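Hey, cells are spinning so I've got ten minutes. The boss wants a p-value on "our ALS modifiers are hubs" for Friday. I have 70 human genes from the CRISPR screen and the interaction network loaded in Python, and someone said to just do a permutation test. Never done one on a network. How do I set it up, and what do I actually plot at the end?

Compare the median degree (number of partners) of your hits with that of random sets drawn from genes that could have been hits. That means genes in your CRISPR library that passed the screen's filters and are in the network.

Assuming NetworkX, use an undirected Graph without self-loops, and check how many of the 70 map. With hits and pool restricted to genes in the network:

```python
import numpy as np
import matplotlib.pyplot as plt

rng = np.random.default_rng(1)
deg = [G.degree(g) for g in pool]
obs = np.median([G.degree(g) for g in hits])
null = np.array([np.median(rng.choice(deg, len(hits), replace=False))
                 for _ in range(10000)])
p = (1 + (null >= obs).sum()) / 10001
plt.hist(null, bins=30)
plt.axvline(obs, color="red")
plt.show()
```

That histogram is your figure. Label it with the observed median, the typical random median and p. Using the median stops one giant hub from carrying the result. Don't match on degree or use degree-preserving rewiring, because degree is what you're testing.

The main catch is that CRISPR hits tend to be highly expressed or essential, and such genes have more recorded partners anyway. Before Friday, repeat with random genes drawn from the same expression quintiles as your hits, and again with DepMap common essentials removed from both lists. If the effect survives, the hub claim is reasonable as a description. Otherwise, tell the boss they're about as connected as comparable genes.

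Hits may also concentrate in well-connected functions, such as RNA processing, so on Friday name that as an untested explanation. Before tying hub status to ALS, compare with non-hit sets matched on broad GO process terms. Genes carry several terms, so swap genes into each random set until its term counts approach yours.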